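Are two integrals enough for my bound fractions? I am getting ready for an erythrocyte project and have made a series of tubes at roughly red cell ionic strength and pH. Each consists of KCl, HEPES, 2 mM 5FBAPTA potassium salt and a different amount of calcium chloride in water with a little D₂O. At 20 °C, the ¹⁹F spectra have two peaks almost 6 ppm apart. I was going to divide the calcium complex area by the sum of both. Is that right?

You get two peaks because calcium binding shifts the fluorine resonance, and the chelator exchanges slowly enough between its free and bound states for each to appear separately. With full relaxation between scans, each area is proportional to the amount in that state.

Your ratio therefore works whenever those states account for all the chelator. It falls short inside erythrocytes, where part of the calcium-loaded chelator seems to attach to protein and becomes undetectable at 20 °C. Your ingredient list has no protein in it, so that pool cannot form.

Go ahead as planned. Calling the bound area B and the free area F, calculate B/(F + B) and multiply by 2 mM to get chelated calcium. Leave about five times the longer T₁ between scans. Your present temperature is fine, and applying a correction borrowed from cells would make these answers too high.

When you move on to uptake in actual erythrocytes, use washed, lysed samples at 37 °C and include the broad signal around 7.3 ppm with the bound pool. For these tubes, two integrals are enough.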